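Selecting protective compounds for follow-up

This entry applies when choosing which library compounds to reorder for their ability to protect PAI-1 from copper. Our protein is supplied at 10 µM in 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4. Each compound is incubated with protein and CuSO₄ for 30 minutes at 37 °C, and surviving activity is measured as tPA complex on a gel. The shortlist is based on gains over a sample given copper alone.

1. Keep the stock cold in its supplied buffer, which slows latency.
2. Dilute it 2.5-fold with 17 mM MOPS, pH 7.4, immediately before the challenge, reaching 100 mM ammonium sulfate. At 250 mM, the salt itself protects PAI-1, pushing the copper midpoint from roughly 150 µM past 1000 µM and leaving compounds little to rescue.
3. Count salt added with compounds, because it could mimic protection.
4. Titrate copper in both buffers first, since these estimates are provisional. Rank compounds only at a low-salt dose that clearly inactivates unprotected protein.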